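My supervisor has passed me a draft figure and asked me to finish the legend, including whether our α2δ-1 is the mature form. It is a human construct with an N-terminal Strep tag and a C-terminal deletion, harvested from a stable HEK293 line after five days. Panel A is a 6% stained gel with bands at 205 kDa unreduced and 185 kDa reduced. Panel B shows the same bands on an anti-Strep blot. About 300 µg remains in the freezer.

Neither panel tells me whether δ has gone. Secreted, truncated α2δ-1 can lose 20 kDa of apparent size with DTT and still be mainly one polypeptide. Our tag sits on the α2 end, so it would light up the big band in either case, and free δ would probably be lost at the front of a 6% gel.

I will therefore run a gradient gel and probe with a δ antibody. What matters most is whether the 185 kDa band reacts, since that would indicate uncut protein. A faint extra band around 25 kDa or somewhat below would suggest just a little processing.

I will also split an aliquot, leave half in 10 mM DTT overnight at 4 °C, and desalt both halves for linear MALDI-TOF in sinapinic acid. Cleavage predicts a gap of about 11 kDa plus sugars between them, while an intact chain predicts virtually none. If that contradicts the blot, I will redo the reduction under denaturing conditions.

The interim legend will list both apparent sizes, say that they do not establish processing, and call the protein probably mostly uncleaved.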